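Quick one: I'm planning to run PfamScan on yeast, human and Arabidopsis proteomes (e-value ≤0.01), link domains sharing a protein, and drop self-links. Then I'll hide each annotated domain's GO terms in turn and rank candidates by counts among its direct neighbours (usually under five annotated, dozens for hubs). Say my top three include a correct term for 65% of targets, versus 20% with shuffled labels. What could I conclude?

Domains in the same protein tend to contribute to the same job, so neighbour voting has a sound basis, and dropping self-links stops a repeated domain from voting for itself.

Stopping at direct neighbours could miss information two links away, particularly for sparsely connected domains. However, those paths often run through promiscuous hubs and bring in unrelated functions. Even a large gain from including them would only show that a better predictor exists, leaving your 65% versus 20% intact.

Common GO terms could also make a top-three hit easy. Shuffling preserves their overall frequency, though, so that advantage is already reflected in the 20% and is unlikely to explain a 45-point gap.

You could conclude that domain co-occurrence carries substantial information about GO annotation: simple voting among direct neighbours puts at least one known term in the top three for about two thirds of the evaluated domains, roughly three times the shuffled rate. That supports using it to shortlist functions. The 65% is a hit rate per annotated target, so it does not mean that 65% of suggested terms are correct, and it need not carry over unchanged to unannotated domains.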